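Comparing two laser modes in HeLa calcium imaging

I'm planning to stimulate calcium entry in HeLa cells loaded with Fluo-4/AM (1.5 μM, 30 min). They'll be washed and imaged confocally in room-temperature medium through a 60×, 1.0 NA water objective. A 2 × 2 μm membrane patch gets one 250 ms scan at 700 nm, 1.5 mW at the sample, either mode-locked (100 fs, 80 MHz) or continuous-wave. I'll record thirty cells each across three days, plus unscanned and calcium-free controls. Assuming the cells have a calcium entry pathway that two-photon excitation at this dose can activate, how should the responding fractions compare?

Let's start with what changes when we switch modes. The wavelength and average power stay the same, so linear absorption is matched. With mode-locking, though, the light is on for only 100 fs in every 12.5 ns, a duty cycle of 8 × 10⁻⁶. Since two-photon excitation depends on intensity squared, we get roughly 100,000 times more of it with pulses. The continuous beam would need hundreds of milliwatts to catch up.

Could heating trigger entry in both groups? We would probably need a rise of several degrees. Water absorbs very weakly at 700 nm, HeLa cells are essentially unpigmented, and heat leaves the focus within microseconds. At 1.5 mW, we can roughly estimate a rise of hundredths of a degree or less, which is far too small. Linear heating is also the same on average in both modes, so it wouldn't explain a difference.

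We might also wonder whether the pulses tear the membrane. Each carries only about 19 pJ, and femtosecond poration at this repetition rate usually takes tens of milliwatts. Given how steeply that damage depends on intensity, it is unlikely to contribute much here.

With the pathway you assume, we should see a clearly higher responding fraction with mode-locked light, while continuous-wave cells stay near zero, at about the unscanned rate. Calcium-free medium should largely abolish the mode-locked response. The exact fraction depends on how far this dose exceeds the activation threshold, but thirty cells per mode should reveal a strong contrast.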